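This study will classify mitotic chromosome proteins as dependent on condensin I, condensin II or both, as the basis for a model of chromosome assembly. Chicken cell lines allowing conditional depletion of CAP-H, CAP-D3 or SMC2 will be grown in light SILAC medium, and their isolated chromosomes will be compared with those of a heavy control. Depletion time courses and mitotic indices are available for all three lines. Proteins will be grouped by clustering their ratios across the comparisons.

Conventional mixing by cell number would let chromosome recovery drive the clusters. Condensin loss appears to weaken chromosomes and can roughly halve their yield, and the loss may differ among lines. Rescaling to H4 alone could then create false groups of enriched background proteins.

We will therefore purify every population separately and mix by DNA. Depletion times will preserve about 80% mitotic cells, mutant cultures will be scaled up, and about three identical preparations will form each pool. DNA will be measured by PicoGreen, in range and before SDS addition. Mutant and control will each contribute volume m/c, where c is DNA concentration and m is a mass the smaller pool can supply.

Only samples with all core histones near one will be converted to log2(R_protein/R_H4), with R as light/heavy, and clustered. Others will be reassayed and examined for real histone changes.

Because evidence for fragility is indirect and limited to one cell line, we will record DNA yield per mitotic cell throughout. Assignments must recur in independent pools, and those central to the model will be checked by imaging intact cells.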